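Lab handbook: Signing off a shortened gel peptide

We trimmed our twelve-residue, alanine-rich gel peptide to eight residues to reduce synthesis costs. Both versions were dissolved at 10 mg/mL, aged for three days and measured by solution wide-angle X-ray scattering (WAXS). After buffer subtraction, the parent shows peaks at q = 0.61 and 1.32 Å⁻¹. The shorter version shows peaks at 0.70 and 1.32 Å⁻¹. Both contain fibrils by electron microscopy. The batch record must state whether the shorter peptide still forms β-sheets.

A hasty entry might take the shifted peak for damage to the β-sheets, although the strand spacing has not changed.

1. Convert each position with d = 2π/q, because assignments are made from distances. The parent gives 10.3 and 4.76 Å, and the shorter peptide gives 9.0 and 4.76 Å.
2. Look for the 4.7–4.8 Å strand reflection, because its absence is what makes a pattern ambiguous. Differently packed β-sheet fibrils can lack it and show a peak near 6 Å instead, in which case infrared spectroscopy is needed to settle the structure. Here both samples show the reflection, so that problem does not arise.
3. Assign the other peak to sheet stacking, since both values fall within the usual 8–12 Å. Its shift suggests that the shorter peptide's sheets sit a little closer together.
4. Record that both peptides form β-sheet fibrils, because the conventional pattern and the images agree. List the spacings, concentration and sample age so that later batches can be compared, and sign off as usual.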